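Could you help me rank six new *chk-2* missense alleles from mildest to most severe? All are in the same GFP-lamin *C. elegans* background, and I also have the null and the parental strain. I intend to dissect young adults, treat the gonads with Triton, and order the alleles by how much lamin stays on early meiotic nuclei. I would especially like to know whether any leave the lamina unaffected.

Your signal arises because CHK-2 is needed for lamin to become extractable at meiotic entry. It is also needed for the accompanying fall in the rim-to-interior lamin ratio. The null blocks both, but some partial phosphorylation mutants extract well without the normal fall. Triton alone could therefore tie your mild alleles with wild type.

Give the ratio equal standing from the outset. Image roughly five unextracted gonads per strain, taking single confocal planes of mitotic and transition-zone nuclei. With genotypes hidden, subtract background and compute rim over interior. Score each gonad as its average transition-zone ratio divided by its average mitotic ratio. Make sure the parental strain scores below 1, then compare each allele with it, counting gonads as replicates and collecting more where confidence intervals are wide.

Run your extraction alongside and sort the alleles into tiers. Put those that retain lamin like the null in the severe tier, and those with intermediate retention, or normal extraction with a blunted fall, in the partial tier. Reserve "no detectable effect" for alleles matching the parent on both measures.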